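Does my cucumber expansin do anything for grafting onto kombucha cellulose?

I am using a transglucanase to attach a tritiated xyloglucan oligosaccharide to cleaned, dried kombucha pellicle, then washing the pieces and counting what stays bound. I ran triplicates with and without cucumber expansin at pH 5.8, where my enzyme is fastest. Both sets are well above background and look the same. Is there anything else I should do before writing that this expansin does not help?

**Best answer:** Vary the pH first, because an expansin's benefit can disappear exactly where the enzyme works fastest. Try 4.5, 5.2, 5.8 and 6.8, provided activity stays measurable, with triplicates of expansin and matched buffer at each. Check the pH in mock mixtures and keep incorporation linear. Subtract inactivated-enzyme blanks, then report both the rate difference and the ratio, since weak baselines exaggerate ratios. The evidence for this behaviour is limited to hetero-trans-β-glucanase with bacterial EXLX1, so only your own series can show where, or whether, your pair responds.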